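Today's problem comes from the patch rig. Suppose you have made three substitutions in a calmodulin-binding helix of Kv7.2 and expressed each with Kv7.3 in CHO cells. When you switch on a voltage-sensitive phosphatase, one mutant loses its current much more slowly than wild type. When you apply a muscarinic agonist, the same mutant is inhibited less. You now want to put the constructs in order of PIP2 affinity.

A channel that exchanges PIP2 slowly could resist both treatments even while needing more PIP2, so your order might come out backwards. Get the direction from absolute current density at +40 mV, with and without the PIP2-synthesizing kinase PIP5K, keeping channel DNA and subunit ratios fixed. Divide the mean with kinase by the mean without. If surface expression is normal, low basal current, a larger ratio and rescue to wild-type levels indicate lower apparent affinity. Report decay and recovery separately, as kinetics. Evidence for such reversals is narrow, so confirm with diC8-PIP2 titrations in excised patches.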